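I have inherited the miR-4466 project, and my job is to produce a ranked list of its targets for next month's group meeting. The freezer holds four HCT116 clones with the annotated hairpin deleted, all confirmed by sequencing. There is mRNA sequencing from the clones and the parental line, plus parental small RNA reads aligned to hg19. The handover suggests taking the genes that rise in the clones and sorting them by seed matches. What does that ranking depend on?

It assumes the clones lost the RNA, and I only know that they lost the DNA. This microRNA also matches transcribed ribosomal repeats, mostly missing from hg19 and untouched by our edit. I'll search a complete assembly with the mature sequence and treat the hits as candidates, since transcription doesn't prove mature output. Evidence for ribosomal sources is mixed, so I'll measure mature miR-4466 in every clone against parental cells and a target-free synthetic RNA pool. If it's gone, I can rank targets. If it's unchanged, these clones can't reveal them.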